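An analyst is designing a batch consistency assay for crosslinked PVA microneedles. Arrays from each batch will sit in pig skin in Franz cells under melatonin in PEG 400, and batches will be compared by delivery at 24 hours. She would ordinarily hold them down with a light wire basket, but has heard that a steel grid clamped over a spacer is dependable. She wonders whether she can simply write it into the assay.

What could happen with the basket?

Under PEG 400, hydrogel arrays held this way can finish displaced and unswollen, delivering nothing. A sound batch could look inconsistent.

Can she count on the grid?

Clamped over a 0.5 mm spacer, a rigid open grid keeps most arrays seated. Its suitability for her PVA needs checking, and another restraint could serve just as well.

What should she specify?

She should try several cells each way with one batch, inserting identically and checking embedding on dismantling. If baskets lose arrays and grids hold better, she should specify grids, with inspection of every cell.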